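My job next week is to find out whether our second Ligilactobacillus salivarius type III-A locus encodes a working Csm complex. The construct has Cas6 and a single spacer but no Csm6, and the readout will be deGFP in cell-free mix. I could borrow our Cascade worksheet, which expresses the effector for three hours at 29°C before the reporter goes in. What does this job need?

That head start can help Cascade, but without Csm6 it can wipe out this kind of Csm repression. The effect is unexplained and narrowly documented, yet skipping the wait costs me nothing. I'll add all plasmids together and try several guides, including early transcript sites whose flanks don't pair with the crRNA tag.

If nothing represses, I'll put my best candidate and a nontargeting guide through both schedules, in triplicate with one mix lot, checking raw signals and ratios. If that fails too, I'll try more guides and assay RNA cleavage directly before writing "inactive."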